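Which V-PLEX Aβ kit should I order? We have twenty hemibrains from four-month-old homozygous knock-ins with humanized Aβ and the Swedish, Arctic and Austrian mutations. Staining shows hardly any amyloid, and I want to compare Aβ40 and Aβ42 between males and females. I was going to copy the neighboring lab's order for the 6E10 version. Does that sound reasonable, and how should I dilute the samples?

Get the 4G8 version if you are buying just one. People often rule it out because Arctic is inside its epitope, but in brains like yours it is reported to be more sensitive than 6E10. One changed residue need not prevent binding, and blank signal, epitope exposure and truncated peptides can all affect what you detect. That advice has a single source with no supporting numbers, so borrow a 6E10 kit if you can and titrate the same pooled extract on both. Checking each analyte, keep the one that tolerates more dilution while staying quantifiable, linear and able to recover a spike.

For preparation, spin a Tris-buffered saline homogenate for an hour at 100,000 g and try the supernatant neat. Treat the pellet with 5 M guanidine for three hours and try that at 1:20, against standards containing 250 mM guanidine.

Your absolute values could still read low. A constant bias should drop out of the male-to-female fold change and, if shared, out of Aβ42/Aβ40, so report both. Absolute comparisons with wild types would need matching synthetic standards.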